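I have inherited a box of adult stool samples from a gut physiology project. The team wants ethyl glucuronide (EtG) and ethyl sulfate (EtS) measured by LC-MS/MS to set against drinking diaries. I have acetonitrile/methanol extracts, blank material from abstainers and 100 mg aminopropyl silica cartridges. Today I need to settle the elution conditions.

Methanolic ammonia drags interferences off with both analytes in meconium, and I suspect stool will behave similarly. I'll take EtS off with 5:95 ammonium hydroxide (25%)/acetonitrile, which should leave EtG and impurities bound. Only afterwards will I remove impurities with 1% formic acid in methanol, rinse with methanol and raise the acid to 3% to collect EtG. Each portion will be 1 mL, and I'll dry the eluates apart. These conditions are unproven for adult stool, so I'll track spiked blanks through every fraction, weakening the wash if EtG leaks.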